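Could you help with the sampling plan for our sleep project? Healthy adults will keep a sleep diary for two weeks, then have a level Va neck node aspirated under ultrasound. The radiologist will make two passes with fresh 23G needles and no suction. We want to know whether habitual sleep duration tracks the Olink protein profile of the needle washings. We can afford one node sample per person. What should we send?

Most people would send the first pass's washings, expecting them to be cleaner. In these nodes, however, the second pass yields a stronger protein profile that is more consistent between people, and carried-over blood alone cannot explain its signal.

Flush the second needle with 1 mL of ice-cold PBS, spin at 400 g for 5 minutes, and freeze the supernatant at −80°C, even if it is red. Treat an identical needle full of the volunteer's finger-prick blood likewise. Budget for both tubes, and relate sleep duration to the proteins that rise above matched blood.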